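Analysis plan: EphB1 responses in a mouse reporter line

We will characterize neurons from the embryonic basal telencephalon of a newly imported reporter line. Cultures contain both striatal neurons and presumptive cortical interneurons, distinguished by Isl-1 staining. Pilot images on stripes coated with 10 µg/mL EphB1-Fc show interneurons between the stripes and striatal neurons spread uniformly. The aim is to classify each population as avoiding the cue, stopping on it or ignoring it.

The pilot used a single concentration suited to repulsion, although one of the outcomes to be classified is stopping. A coating can repel one population while signaling too weakly to halt another. We will therefore make no finding of unresponsiveness without testing a fivefold higher dose.

**Conditions.** The primary condition will be 50 µg/mL EphB1-Fc preclustered with 80 µg/mL fluorescent anti-human IgG. Every preparation will also be plated on 10 µg/mL with 30 µg/mL antibody. Each dose will have an Fc control of identical molarity and antibody concentration.

**Culture.** Stripes will be adsorbed at 37°C for 30 minutes, then covered with laminin and poly-L-lysine. Cells will be seeded at approximately 750 per mm² and fixed after two days.

**Outcome.** Somata will be tallied by Isl-1 status and never pooled, since opposing preferences could average out. Counts will be divided by the area of the relevant lanes to give densities. Preference is defined as D_on/(D_on + D_off), with 0.5 indicating none, and will be summarized across independent preparations.

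**Decision rule.** We will adopt a dose that resolves both responses while its control remains near 0.5. Striatal accumulation seen only at the high dose will count as a response.

**Uniform distributions.** For any population still showing no preference, we will compare Src phosphorylation at tyrosine 418 on and off the stripes. A difference will be taken to suggest detection and will prompt further titration.

**Accumulation.** We will report arrest only if time-lapse tracking by cell type supports it, because position alone cannot exclude attraction or adhesion. Stripe preference induced by the Src inhibitor PP2 will not suffice, as it can occur in both populations.

**Limits.** Support for these concentrations is sparse, and the protein-to-antibody ratio differs between them. Our comparison can identify a working condition for our lot and coverslips, but it will not define a threshold or optimum.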